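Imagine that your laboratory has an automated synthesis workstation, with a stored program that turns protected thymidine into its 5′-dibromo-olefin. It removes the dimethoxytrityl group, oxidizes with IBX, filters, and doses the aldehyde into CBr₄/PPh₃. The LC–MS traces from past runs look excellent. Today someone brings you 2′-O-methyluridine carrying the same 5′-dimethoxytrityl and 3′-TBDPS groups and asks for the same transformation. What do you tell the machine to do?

Benzoylate N3 first, before the program touches that trityl group. You need 1.5 equivalents of benzoyl chloride, 1.8 equivalents of diisopropylethylamine, pyridine as solvent, and three to four hours at room temperature. If you uncover the alcohol first, you will benzoylate that as well.

Why add a step to a program that works? Thymidine happens to get by with a bare base. Give the machine this uridine, and it can dispense everything perfectly and still hand you very little olefin. What you mostly get is something highly polar, and cooking it longer gets you nowhere. We think the methoxy group favors a sugar shape that puts the aldehyde within reach of the uracil, but please write that down as a hypothesis.

Once the base is protected, work up, detritylate and pause for an NMR spectrum. Has the imide proton disappeared? Then send a small sample through oxidation and olefination, and count on getting about half as product. Your mass spectrum should show three peaks, two units apart, in a 1:2:1 ratio. Should you see mainly polar material, go back and ask whether the benzoyl is still attached.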